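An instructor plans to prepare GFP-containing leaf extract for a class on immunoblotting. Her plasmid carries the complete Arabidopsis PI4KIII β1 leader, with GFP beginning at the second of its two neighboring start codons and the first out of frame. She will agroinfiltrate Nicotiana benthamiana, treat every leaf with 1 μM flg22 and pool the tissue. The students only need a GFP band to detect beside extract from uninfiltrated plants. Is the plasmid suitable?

**1. When does a plasmid of this design cause trouble?**

It causes trouble when the protein must stay off until elicitation, as with a cell-death payload or a reporter that needs a dark baseline. With this leader, a frameshift alone allows visible resting expression in infiltrated N. benthamiana, most likely through ribosomes passing over the first start. Such jobs call for the frameshift together with a strong Kozak context at that start and a 15-nucleotide spacer between the starts.

**2. Which detail decides whether that matters for the class?**

The students only need GFP to be present in the extract. Every infiltrated leaf is elicited, and the negative control contains no construct. Any GFP made before treatment is harmless and simply contributes to the desired band. Nothing in the exercise depends on when it was made.

**3. What should the instructor do?**

Rebuilding the junction would cost time without improving the lesson. She should use the existing plasmid, harvest the treated leaves and confirm the band on an ordinary blot before class.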